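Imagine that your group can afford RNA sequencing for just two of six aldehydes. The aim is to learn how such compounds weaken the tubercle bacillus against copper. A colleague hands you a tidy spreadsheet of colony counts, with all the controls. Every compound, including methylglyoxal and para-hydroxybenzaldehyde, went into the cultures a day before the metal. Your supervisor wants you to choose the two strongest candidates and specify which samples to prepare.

Don't rank them yet, because timing can reverse these effects. Para-hydroxybenzaldehyde sensitizes given a day early, but seems protective given with copper. Methylglyoxal sensitizes given with copper, yet after pretreatment you should expect extra survivors, though how many is uncertain. Your spreadsheet could discard a real sensitizer.

Retest all six both ways, with time-matched controls and several copper doses. Calculate log10(combination / aldehyde only) minus log10(copper only / untreated). Choose compounds with the most negative repeatable values, and prepare each on its own sensitizing schedule. Otherwise, you might pay to sequence protected cells.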